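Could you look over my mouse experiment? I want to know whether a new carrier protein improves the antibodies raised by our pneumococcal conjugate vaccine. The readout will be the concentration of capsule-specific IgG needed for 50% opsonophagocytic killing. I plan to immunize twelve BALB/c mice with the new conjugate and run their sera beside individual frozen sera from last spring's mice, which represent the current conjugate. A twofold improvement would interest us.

Add a group that receives the current conjugate now, on its original regimen. With a viral-vectored malaria vaccine, identically immunized rabbit cohorts can differ two- to threefold in potency per microgram, and remeasuring the stored sera leaves the gap intact. That rests on little evidence and is unexplained. Whether mice given conjugates behave similarly is open, but such a shift could fake or erase your twofold gain.

Randomize one shipment among new conjugate, current conjugate and negative control, with the same interval from last dose to bleed. Set the numbers from the mouse-to-mouse spread in log EC50 and your twofold target. Assay everything together, balancing groups across plates, and obtain one EC50 per mouse in specific IgG units.

Run last spring's sera as a separate group. If they miss their original values, look into storage and the assays. Comparing them with the fresh current-conjugate mice checks for a shift in your system, although small groups can miss one.

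Judge the carrier on the concurrent groups alone, using their EC50 ratio, its confidence interval and their specific IgG levels.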